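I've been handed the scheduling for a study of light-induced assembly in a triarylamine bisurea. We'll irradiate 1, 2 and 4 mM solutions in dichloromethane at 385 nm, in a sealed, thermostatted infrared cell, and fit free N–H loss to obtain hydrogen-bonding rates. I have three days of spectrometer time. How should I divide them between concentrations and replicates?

Most people would worry about lamp heating, but the thermostat takes care of that. My concern is that we'll name a slope after one process, when anything else moving the same signal will be folded into the rate. Cells weighed as they enter mitosis can seem to accelerate their biosynthesis because swelling adds to the reading, possibly through ion uptake. Weighing more cells doesn't remove that bias.

Our counterpart to swelling would be oxidation. In triarylamine amides, light in chlorinated solvents generates radical cations, and a few percent of these perturb the spectra of several times more molecules, apparently through mixed-valence association. For a urea I can only suspect the same, but the core is shared. I could spend three days replicating an oxidation rate and report it as rapid assembly.

I'll therefore give day one to a single concentration and a dark control with identical age and thermal history. I'll compare free N–H loss over time with near-infrared absorption and EPR radical content. Matching curves would mean that oxidation may explain the loss. I must also locate this compound's own bands, because oxidised amides absorb near 3200 and 1566 cm⁻¹, and a red shift alone won't identify stacks. Day two goes to repeats paired with prompt scattering. Day three goes to the other concentrations only if true stack bands outgrow the control and scattering agrees. Wherever radicals appear, I'll report bonding as an upper bound, without subtracting their percentage.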